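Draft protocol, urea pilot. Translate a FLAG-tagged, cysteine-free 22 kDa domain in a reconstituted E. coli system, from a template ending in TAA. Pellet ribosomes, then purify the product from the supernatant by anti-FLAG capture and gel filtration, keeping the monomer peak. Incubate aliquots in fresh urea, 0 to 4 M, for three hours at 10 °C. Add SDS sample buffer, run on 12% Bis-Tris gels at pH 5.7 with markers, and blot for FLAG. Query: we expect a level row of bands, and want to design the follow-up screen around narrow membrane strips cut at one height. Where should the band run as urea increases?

For the band to move, urea would have to leave a difference that survives SDS, so I am looking for a covalent change or an unusually stubborn structure.

Carbamylation comes to mind first. However, fresh urea generates cyanate slowly at 10 °C, and after three hours I would expect something like micromolar levels, which should modify very little protein. Each addition is also only 43 Da, about 0.2% of your domain, so an occasional hit would be invisible on this gel.

The acidic gel makes me think of peptidyl-tRNA, since it preserves the ester bond and an attached tRNA would add roughly 25 kDa. But your template ends in TAA, so a complete reconstituted system should release the chain. Pelleting removes what remains on ribosomes, and keeping the monomer peak should exclude a conjugate of twice the mass. That leaves little for urea to act on.

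What about structure? There are no cysteines to form disulfides, and you start with monomer. A fold that resists SDS but yields to urea could give two mobilities, though such folds are uncommon and nothing here suggests one. Ordinarily SDS unfolds the protein whatever its history. Urea itself is uncharged and stays near the well while the protein moves away, so it should not appreciably alter migration.

I therefore expect, with good confidence, a level row at about 22 kDa, or 23 kDa if your figure excludes the tag, with no trend from 0 to 4 M. The apparent mass may be offset by a few kilodaltons, but equally in every lane. Go ahead as planned, and centre the strips on the height you see in the pilot.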